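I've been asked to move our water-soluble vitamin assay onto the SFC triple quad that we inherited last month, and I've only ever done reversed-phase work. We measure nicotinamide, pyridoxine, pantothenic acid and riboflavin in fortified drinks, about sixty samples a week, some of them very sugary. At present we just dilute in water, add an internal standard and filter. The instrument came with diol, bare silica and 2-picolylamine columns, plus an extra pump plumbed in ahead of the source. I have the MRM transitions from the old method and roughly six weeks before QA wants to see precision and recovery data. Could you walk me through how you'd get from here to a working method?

I'd start with the diol column and change your diluent, because injecting water distorts SFC peaks.

- In week one, reoptimise source settings with your existing transitions. The extra pump supplies make-up solvent to steady the spray, so try methanol at 0.2 mL/min.
- In week two, screen the columns using methanol with 5% water and 10 mM ammonium formate as modifier. For a 3 mm column, run 5 to 50% over six minutes and hold for two, at 1.2 mL/min, 40 °C and 120 bar back pressure. Expect nicotinamide early and riboflavin late. Try picolylamine if pyridoxine tails, keeping silica as the fallback. Check raw areas over six injections, including the internal standard's, since the spray can pulse in mostly CO2 even with make-up flow. If only early peaks scatter, try starting a few points below the modifier percentage that elutes your first vitamin, keeping it and the standard clear of the solvent front.
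- In week three, degas the drinks, add internal standards (ideally labelled), dilute at least twentyfold in 1:1 acetonitrile and methanol, filter and inject 1 µL. Check for precipitation, and use amber vials to protect riboflavin.
- In week four, compare spiked extracts of your sweetest drink with solvent standards, since sugars can suppress the later peaks. If they do, dilute further, adjust the gradient or add reversed-phase SPE.
- In week five, run six replicates at three spike levels on three days, and compare real samples with the old method.

That leaves a week for repeats. Agree limits with QA beforehand, with 90 to 110% recovery and RSDs under 10% as a reasonable proposal.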